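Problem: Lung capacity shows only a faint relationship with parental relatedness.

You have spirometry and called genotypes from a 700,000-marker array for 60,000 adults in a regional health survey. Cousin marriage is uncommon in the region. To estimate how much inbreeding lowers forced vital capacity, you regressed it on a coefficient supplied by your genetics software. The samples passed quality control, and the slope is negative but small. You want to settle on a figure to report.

Likely cause: Check whether the coefficient was F_UNI (Fhat3 or F_GRM) or excess homozygosity. Both follow common SNPs, while inbreeding depression appears to arise mainly from rare recessive alleles. Chance homozygosity at common SNPs adds error to the predictor and flattens the slope.

Remedy: Switch to F_ROH, the genome fraction in long runs of homozygosity. Both copies of a run descend from one ancestor, so its untyped rare alleles are homozygous too. Expect β_UNI ≈ β_ROH × var(F_ROH)/var(F_UNI). Twice the variance means about half the slope. Outbred samples suffer most, and recruiting more people will not cure it.

1. Separate the autosomal calls by ancestry and array. Drop SNPs below 5% minor allele frequency, and SNPs or people missing over 3%. Do not impute or prune for linkage disequilibrium.
2. Run PLINK with `--homozyg --homozyg-window-snp 50 --homozyg-snp 50 --homozyg-kb 1500 --homozyg-gap 1000 --homozyg-density 50 --homozyg-window-missing 5 --homozyg-window-het 1`.
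3. Divide each person's total run length in kilobases by 3,000,000.
4. Regress capacity on this, age, sex and at least ten principal components. Multiply the slope by 0.0625 for children of first cousins. The slope's standard error, roughly residual SD/(√N × SD(F_ROH)), may remain large.

Confirming the fix: Results differ between labs, so test the diagnosis. Get F_UNI from `--ibc`, compare its shrinkage with the prediction, and fit both coefficients together. F_ROH should dominate. Next, jointly fit the fractions in 1.5–5 Mb runs and longer runs, plus outside homozygosity (the `--het` coefficient minus F_ROH). Expect similar run slopes and little outside. An effect only in longer runs may be social confounding. Inspect linearity across bins, and try adjusting for religiosity and education, although inbreeding may affect education itself. With very many siblings, repeat within families.

Exceptions: Revalidate these settings for imputed data, sequencing or other species. F_UNI may be better when causal variants are common.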